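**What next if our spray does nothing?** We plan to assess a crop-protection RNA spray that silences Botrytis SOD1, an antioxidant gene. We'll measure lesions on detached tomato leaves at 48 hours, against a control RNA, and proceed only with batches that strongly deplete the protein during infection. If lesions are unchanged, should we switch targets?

**Best answer:** Poor delivery is the obvious suspect, but your protein check answers that.

You would be rejecting an intervention after trying one context, and interventions look inert where their target has little to do. Some compounds enhance regeneration in freshly split intestinal organoids but not settled ones, probably because they need a stress signal that is already running.

Your leaves might similarly leave SOD1 underused, costing you a good target. Detached tomato largely masks the defects of detoxification deletions, though the reason is unsettled. For a spray, this is a suspicion to test.

Before switching, compare spray, control and a sod1 deletion simultaneously on tomato and attached bean, Nicotiana benthamiana and Arabidopsis. Use three runs and test treatment × host. If protection appears, try burst-impaired Arabidopsis, which should help the silenced fungus more than the control if host oxidants are responsible.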